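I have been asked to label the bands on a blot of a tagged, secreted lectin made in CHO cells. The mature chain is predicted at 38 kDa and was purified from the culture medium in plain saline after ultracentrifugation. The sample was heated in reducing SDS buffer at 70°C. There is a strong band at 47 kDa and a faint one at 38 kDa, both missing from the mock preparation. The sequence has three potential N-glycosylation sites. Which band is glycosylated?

A strong band about a quarter above a weak one makes me stop and ask what kind of protein this is. With many transmembrane helices, direct SDS extraction and heating can drive most of a protein into a sharp aggregate band that passes for a glycoform, while the real glycosylated monomer runs below prediction. For such a protein I would want a cold, mild-detergent extract, left unheated, before labeling anything.

This lectin, though, came out of the medium and stayed dissolved without detergent. It is a soluble protein, with no bundle of membrane helices to bind SDS oddly or stick together. Ordinary heated preparation is appropriate, and I have no reason to compare extractions.

My working assignment is that 47 kDa is glycosylated and 38 kDa is the bare chain. I will heat-denature an aliquot as usual, digest it with PNGase F, and run it beside a mock digestion. If the upper band drops to about 38 kDa only with enzyme, I will label it N-glycosylated.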